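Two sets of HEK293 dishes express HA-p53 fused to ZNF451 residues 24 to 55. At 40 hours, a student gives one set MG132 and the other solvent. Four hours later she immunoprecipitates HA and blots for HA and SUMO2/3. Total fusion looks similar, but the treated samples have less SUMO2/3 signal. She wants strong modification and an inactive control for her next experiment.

These signals arise when the fused module transfers SUMO2/3 from a shared cellular supply onto p53.

**1. Why might treatment weaken them?** Proteasome inhibition leaves SUMO2/3 stuck on other proteins, probably starving the module.

**2. How should she proceed?** She should skip MG132. Since other labs' outcomes vary, she should confirm across repeats that it lowers both the SUMO2/3-to-HA ratio and free SUMO2/3.

**3. Which control is suitable?** She needs both SUMO-interacting motifs mutated, because changing just one can leave the module working in cells.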